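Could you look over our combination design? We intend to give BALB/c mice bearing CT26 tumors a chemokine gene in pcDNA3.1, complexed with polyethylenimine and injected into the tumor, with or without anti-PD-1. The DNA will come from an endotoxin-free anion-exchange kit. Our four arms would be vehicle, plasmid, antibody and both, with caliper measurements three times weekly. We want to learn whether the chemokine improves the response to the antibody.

A plasmid preparation can slow a tumor without carrying any therapeutic gene. Naked, empty pcDNA3.1 from the EndoFree kit does so when injected around established B16F10 melanomas, despite endotoxin readings under 0.1 EU/ml. Whether this extends to CT26 and your route is unsettled, but your four arms would credit any such activity to the chemokine.

The most important change is to add empty vector complexed with polyethylenimine, both alone and with anti-PD-1. Match the DNA dose, polymer ratio and purification to the construct's.

For purification, start with an added Triton X-114 extraction, since naked vector treated this way has minimal activity in B16F10. Process both plasmids together in endotoxin-free solutions.

1. Mix Triton X-114 with ten volumes of TE (pH 8.0). Hold it for six hours at 4°C, then overnight at 37°C, and save the bottom layer. Do this three times.
2. Bring the DNA to 0.8 mg/ml in TE, then make it 0.3 M in sodium acetate (pH 5.2).
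3. Add 0.03 volumes of the prepared detergent, vortex, and leave on ice for 15 minutes.
4. Give it ten minutes at 37°C and a two-minute, room-temperature spin at 400 × g.
5. Move the top phase to a clean tube, and repeat until you have extracted three times.
6. Recover the DNA with 0.7 volumes of isopropanol, rinse in 70% ethanol and dissolve in TE, ready for dilution and complexing.

Keep the complexed controls even after this cleanup, because extracted vector may retain slight antitumor activity with polyethylenimine. To see how your batch behaves in CT26, run a pilot with PBS and equal doses of kit-only and extracted empty vector. Read it by tumor growth, as survival can miss the effect.

Then credit the chemokine only if construct plus antibody outperforms complexed empty vector plus antibody.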